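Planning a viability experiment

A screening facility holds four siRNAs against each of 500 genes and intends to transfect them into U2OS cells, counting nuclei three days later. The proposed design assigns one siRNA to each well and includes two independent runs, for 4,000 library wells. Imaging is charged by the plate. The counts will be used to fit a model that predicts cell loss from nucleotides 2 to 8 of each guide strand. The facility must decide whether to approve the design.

Nucleotides 2 to 8 form the seed, which drives much of an siRNA's off-target activity. A model of seed effects needs each count tied to one sequence, so the proposed design should be approved.

Separate wells become a questionable expense when their values are simply collapsed into a gene ranking. A pool of four may then perform comparably in one quarter of the space. Evidence for that economy is mixed, and a facility considering it should pilot both formats in its own cells. Here, pooling would put four seeds behind every count and dilute the very effects being modeled.

The analysis therefore proceeds by sequence. Transform each count as y = log2(count + 1), then calculate z = (y − median)/(1.4826 × median absolute deviation) over each plate's library wells, provided most siRNAs have little effect. Inspect agreement between runs and average the two z values for each siRNA. Finally, group the scores by seed. Similar cell loss among siRNAs that share a seed but target unrelated genes points to a seed effect.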